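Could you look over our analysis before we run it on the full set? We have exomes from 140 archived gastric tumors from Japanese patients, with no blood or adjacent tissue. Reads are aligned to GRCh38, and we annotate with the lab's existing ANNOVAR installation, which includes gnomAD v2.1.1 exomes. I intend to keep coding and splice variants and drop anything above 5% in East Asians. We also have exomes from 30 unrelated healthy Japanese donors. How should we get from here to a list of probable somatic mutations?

An allele can be carried by most of a population and still have no entry in a frequency database. Liftover losses and differences in indel calling, coverage or quality control are plausible reasons. Your filter would pass such alleles, and they would look like recurrent mutations. The most valuable change is therefore to replace v2.1.1 with the current release. In a pipeline like yours, plan on removing roughly a quarter more variants, even at 5%. That estimate rests on limited evidence and may vary with ancestry, build and quality filters, so measure it in step 3.

1. Normalize the calls and annotate them with current East Asian frequencies. Store missing values as missing, never as zero.
2. Remove anything above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese population panel. Expect the extra sources to add less than the upgrade, and do not use the national panel alone.
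3. Annotate identical calls with both exome releases and calculate 100 × (new removed − old removed) / old removed. Split the gain by variant type and by whether the old entry was missing or below 5%.
4. Look up highly recurrent survivors and your shortlist in a second Japanese resource, if one is available.
5. Inspect quality flags and allele numbers for variants that are common only in gnomAD exomes, since some may be artifacts.
6. Process your 30 donors identically and compare classifications. Retained variants should be uncommon in them. Many removed variants may be uncommon too, so review those if sensitivity matters, because combining databases can cost real mutations.
7. For each candidate, calculate the proportion of carriers with a variant allele fraction of 40–60%. Flag it as possibly germline if this exceeds half.

Expect a substantial share to be flagged. Report all survivors as candidates, because confirming somatic status requires matched normal tissue.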